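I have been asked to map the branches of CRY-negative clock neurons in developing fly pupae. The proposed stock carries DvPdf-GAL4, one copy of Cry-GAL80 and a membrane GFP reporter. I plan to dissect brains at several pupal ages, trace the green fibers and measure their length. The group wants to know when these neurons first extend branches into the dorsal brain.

I can't assume that every green fiber is CRY-negative. In adult brains, this combination loses the fifth s-LNv and CRY-positive LNd but still labels the supposedly subtracted PDF-positive s-LNvs, dorsal projections included. Pupae may differ, so I'll use that pattern as my starting assumption and check each age.

I'll co-stain this exact stock for PDF and image it beside the driver without GAL80, at equal settings below saturation. If those s-LNvs are green, I'll try adding Pdf-GAL80 and image again. I'll count them as labeled until I see their signal gone.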